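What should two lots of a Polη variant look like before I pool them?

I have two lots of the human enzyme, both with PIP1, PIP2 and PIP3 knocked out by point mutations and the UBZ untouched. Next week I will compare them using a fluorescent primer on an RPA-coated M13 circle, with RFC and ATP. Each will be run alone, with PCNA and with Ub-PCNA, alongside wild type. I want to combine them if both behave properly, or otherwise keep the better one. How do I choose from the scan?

Picking the lot that seems least affected by PCNA could leave you discarding the good one. On this substrate, a proper triple mutant makes less product when PCNA is present. Ub-PCNA lowers it too, as the UBZ depends on at least one PIP box for any net stimulation.

Run each lot at 0.25, 0.5 and 1 nM, and score its clamp lanes against its own matching no-clamp lane. You need enough signal there to see it fall. Check that basal activity against a trusted reference as well.

Before ranking anything, confirm that wild type goes up with PCNA and further with Ub-PCNA. If it isn't stimulated, work on the assay. Don't rank the lots by the depth of the drop, since any numerical limits would have to come from your own replicates of verified protein.

A lot that stays flat or goes up should be held apart while you verify its identity and your conditions. If both have normal basal activity, fall with both clamps and pass your usual identity and purity checks, pool them.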